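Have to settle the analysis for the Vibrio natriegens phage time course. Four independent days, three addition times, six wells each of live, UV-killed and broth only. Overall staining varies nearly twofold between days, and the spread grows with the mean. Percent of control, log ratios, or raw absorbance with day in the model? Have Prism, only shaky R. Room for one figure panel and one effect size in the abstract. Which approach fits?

Use log ratios to broth only, with day as the replicate. Spread that grows with the mean and twofold shifts between days both suggest multiplicative variation, which logs handle well.

Subtract the sterile blank, average the six wells for each condition, and calculate log10(live/broth) for each day and addition time. That gives twelve values. Broth is the safer denominator because killed stock isn't necessarily inert. Heat-killed stock can itself increase biofilm, so dividing by it can exaggerate reductions and hide stimulation. That varies between systems and may not apply to UV-killed stock, so check by calculating log10(UV-killed/broth) the same way and seeing whether it stays near zero.

In Prism, enter days as four rows and addition times as three columns. Run repeated-measures one-way ANOVA with the Geisser-Greenhouse correction to test whether timing matters, with Tukey comparisons if needed. Get each column's mean and 95% confidence interval, then back-transform. A mean of -0.52, for example, is a ratio of 0.30, or a 70% reduction.

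For the panel, plot the four daily ratios at each time on a log axis, with geometric means, intervals and a line at one. Show UV-killed versus broth alongside, and report live versus UV-killed in the text as a secondary comparison. In the abstract, give the percent change from broth and its interval at your planned primary time. If you had none, average the three log ratios within each day and use those four values, noting any dependence on timing.

A mixed model on log absorbance is mainly worthwhile if conditions are missing. Check for live means near the blank, since those make ratios unstable and are best reported as bounds.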